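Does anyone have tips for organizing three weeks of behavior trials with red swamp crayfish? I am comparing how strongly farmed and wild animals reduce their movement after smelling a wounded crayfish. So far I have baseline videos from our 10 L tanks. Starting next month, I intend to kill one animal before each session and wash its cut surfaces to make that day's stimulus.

One animal before each session means that your stimulus changes whenever the date does. You would use many donors and be unable to separate their potency from daily conditions.

In northern crayfish, such washings remain effective after about a month in the freezer, even diluted a hundredfold. Findings from different labs are inconsistent, however, and yours is another species. Begin by comparing fresh washings, frozen washings and plain water at the strength you plan to use. The fresh treatment matters because, without it, a failure could mean either damaged cue or unresponsive animals.

If frozen material performs well, chill and kill at least three donors of both sexes in one sitting. Cut across both claw palms and three abdominal joints, washing each exposed face with 10 mL of water. Filter everything into one container, divide it into session-sized vials with spares, and freeze at −20°C immediately.

For each session, thaw a vial, add nine volumes of water, and deliver 20 mL per tank within 3.5 hours. Discard the remainder, and schedule water controls throughout to reveal fading.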